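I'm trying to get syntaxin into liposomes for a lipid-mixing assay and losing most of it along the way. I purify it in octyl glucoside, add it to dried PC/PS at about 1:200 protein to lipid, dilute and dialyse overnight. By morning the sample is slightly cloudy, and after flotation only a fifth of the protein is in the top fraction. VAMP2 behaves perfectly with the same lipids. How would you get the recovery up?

Your syntaxin is probably aggregating before it inserts, which it does more readily than VAMP2. Spin the stock and the mixture before dilution (100,000 g, 20 minutes), then run the pellets on a gel.

- If the stock pellets, use fresh protein purified in 1% CHAPS or cholate, with 1 mM DTT and 300 mM salt.
- If only the mixture pellets, the lipid is probably soaking up detergent. Dissolve the film completely first, keeping octyl glucoside around 1.5% for 3 to 5 mM lipid.
- If neither pellets, the loss comes during detergent removal. Try 1:500 to 1:1,000, dilute threefold while vortexing, and maintain the salt during dialysis.

Check that the lipid itself floats. If recovery stays low, coexpress syntaxin with SNAP-25, since the complex usually reconstitutes better.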